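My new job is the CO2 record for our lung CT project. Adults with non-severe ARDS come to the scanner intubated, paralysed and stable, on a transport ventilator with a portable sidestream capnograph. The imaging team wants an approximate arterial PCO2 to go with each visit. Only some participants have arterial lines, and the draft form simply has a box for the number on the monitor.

I should record the PCO2 that ends a 4-second exhalation, straight after a 10-second inspiratory hold. The routine display would be about 10 mm Hg too low in these lungs, and worse in hypercapnia.

Would dead space dilute my special breath just as much? No, the gap is not fixed. Pausing probably lets alveolar gas mix and drift towards venous levels, while slow emptying gives lagging units and the analyser time to catch up. I should expect an average overshoot of 1–2 mm Hg, with an SD around 3, and apply no upward correction.

The form will have the clinician confirm that a pause is tolerable, note the ordinary value and select a rate of 10 with a 1:2 ratio, leaving oxygen alone. One hold follows. Only the first breath counts, and it needs a plateau and an effort-free flow trace. The original settings then go back.

I cannot assume this lightly tested method transfers to our portable unit, so participants with lines will give a comparison sample just beforehand. Anyone needing tight control gets blood gases.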